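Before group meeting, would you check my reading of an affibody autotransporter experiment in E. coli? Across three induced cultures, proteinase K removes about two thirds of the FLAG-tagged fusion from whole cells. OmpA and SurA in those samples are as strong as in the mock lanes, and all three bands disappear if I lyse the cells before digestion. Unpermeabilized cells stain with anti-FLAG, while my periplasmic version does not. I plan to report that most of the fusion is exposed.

Go ahead with that conclusion. Partial digestion misleads when a fusion damages the envelope and lets protease reach internal protein, which OmpA alone can fail to reveal. Your SurA is digestible after lysis yet fully retained in the same cells that lose the fusion, so leakage is not a meaningful contributor here. Read the loss directly as one minus treated over mock, which gives roughly two thirds accessible at the surface. Present it as a semi-quantitative estimate with the replicate spread, and show the staining beside the blot.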